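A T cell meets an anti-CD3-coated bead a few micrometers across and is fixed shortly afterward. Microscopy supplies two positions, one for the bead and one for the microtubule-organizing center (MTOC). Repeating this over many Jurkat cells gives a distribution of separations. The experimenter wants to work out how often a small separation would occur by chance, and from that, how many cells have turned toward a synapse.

Stimulate Jurkat cells on flat glass, scoring MTOCs centered at that surface, because these cells can efficiently engulf beads. To see why, let f be the engulfed fraction. Approximate geometry puts a random point within 2 µm of a 4.5 µm bead with probability 0.04 for external beads and 0.3 for internal ones. Therefore:

Chance proximity ≈ 0.04(1 − f) + 0.3f.

The usual baseline assumes f = 0, so uptake masquerades as polarization. Since f is not established, measure it in membrane-stained z-stacks, including for primary cells. Retain beads only when f is small, scoring external contacts alone.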